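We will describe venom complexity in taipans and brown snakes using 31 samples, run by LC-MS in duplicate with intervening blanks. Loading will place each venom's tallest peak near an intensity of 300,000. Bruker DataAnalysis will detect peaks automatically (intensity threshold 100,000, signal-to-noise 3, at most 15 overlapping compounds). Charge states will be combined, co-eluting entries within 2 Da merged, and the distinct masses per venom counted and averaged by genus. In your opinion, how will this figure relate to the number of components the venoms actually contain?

The setting I would look at hardest is the intensity threshold in relation to your loading. With the tallest peak near 300,000 and a cutoff of 100,000 on the same scale, a peak must reach a third of the strongest signal to be detected. Venom components span several orders of magnitude in abundance and differ in ionisation efficiency, so most will fall outside that threefold window. The signal-to-noise setting won't rescue them, since they must still clear the absolute threshold. Allowing 15 overlapping compounds may recover minor species beneath an accepted peak, but not those eluting elsewhere. Duplicates will agree and blanks will look clean despite these omissions.

The loss could also differ between genera. A venom dominated by one strongly ionising toxin will be loaded so that almost everything else drops below the cutoff, while one with several similarly intense toxins will score much higher, even if both contain the same number of components. That could easily create or reverse a genus difference.

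Pulling the other way, adducts and oxidised forms will survive a 2 Da merge and add spurious masses. These are usually weaker than their parent ions, however, and should come nowhere near offsetting the losses.

I would therefore expect your figure to be a substantial undercount, as a rough estimate by severalfold to more than tenfold. It will mainly describe how many dominant, readily ionised species each venom has, and may not even rank the genera correctly for total richness. To get closer, set the threshold from the noise in your blanks, require coherent isotope or charge-state patterns in both duplicates, and add a higher-load run at equal protein amounts. Plot counts against threshold to see whether the genus comparison holds, and report the result as a minimum number of detectable masses.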